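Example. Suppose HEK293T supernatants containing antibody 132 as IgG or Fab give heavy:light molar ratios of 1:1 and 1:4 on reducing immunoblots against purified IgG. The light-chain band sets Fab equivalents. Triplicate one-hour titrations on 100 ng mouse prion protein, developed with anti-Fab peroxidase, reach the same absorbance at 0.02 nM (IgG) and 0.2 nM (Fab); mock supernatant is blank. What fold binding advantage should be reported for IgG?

The Fab supernatant contains four light chains per heavy chain, yet light chain was used to set its concentration. At most a quarter of that material can be assembled Fab. The rest is free or dimeric light chain, which should bind little antigen and wash away. The 1:1 IgG preparation has no such excess, so the error does not cancel, and the blank mock cannot reveal it.

The nominal 0.2 nM Fab is therefore at most 0.05 nM, against 0.02 nM IgG in Fab equivalents. Report an apparent IgG advantage of about 2.5-fold per binding site, rather than tenfold. Incomplete Fab assembly would lower it further, so confirm it with purified proteins.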